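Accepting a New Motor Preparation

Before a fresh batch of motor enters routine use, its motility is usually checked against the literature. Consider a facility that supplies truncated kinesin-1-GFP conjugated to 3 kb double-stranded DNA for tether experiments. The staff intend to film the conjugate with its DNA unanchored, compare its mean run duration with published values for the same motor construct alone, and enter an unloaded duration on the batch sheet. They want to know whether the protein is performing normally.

Agreement in that comparison could be misleading. A truncated kinesin-1 is known to run longer with such DNA in tow, by perhaps 50 percent. A good conjugate might therefore look abnormal, while a short-running batch might pass.

Include unconjugated motor from the same batch, and mark the DNA with Cy5 so that both forms can be identified in each movie. Use the published buffer, since the cargo effect need not be the same at another salt concentration. Allow enough recording time, fluorophore lifetime and track length for double the expected bare mean.

After imaging about three separate chambers, fit each form with an identical lower duration cutoff. Bootstrap the conjugate-to-bare ratio of means, extending the data set if it is poorly constrained. Use this measured ratio for planning, since 1.5 is too approximate to be an acceptance criterion.

Judge the batch by comparing its bare runs with published bare runs. Unless the ratio is pinned near 1, print both durations on the sheet and instruct users to express force effects against each.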